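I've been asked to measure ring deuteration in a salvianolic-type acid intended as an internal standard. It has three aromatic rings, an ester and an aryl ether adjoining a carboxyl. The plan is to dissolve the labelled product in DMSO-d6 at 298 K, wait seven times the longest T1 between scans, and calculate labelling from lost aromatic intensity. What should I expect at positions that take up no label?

Incomplete relaxation is the standard objection to such integrals, but that delay disposes of it.

What bothers me is using disappearance as proof of replacement. A resonance can also disappear because its nucleus moves between environments at a rate that broadens it away. In these acids, the aromatic proton ortho to the ether and the oxymethine can go unseen in DMSO-d6, probably through that kind of exchange.

Most unlabelled positions should therefore integrate to one, but one might read near zero. I would report it as fully deuterated and overstate the labelling.

The visible count only tells me the fewest protons that could be there. I'll first run unlabelled acid, add a few microlitres of D2O, and recount against its formula, including any broad peaks that emerge. If sites remain missing, I'll look for them by HSQC and HMBC near 328 K. Then I'll measure the product under matching conditions, claiming deuterium substitution only where the unlabelled acid shows a proton.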